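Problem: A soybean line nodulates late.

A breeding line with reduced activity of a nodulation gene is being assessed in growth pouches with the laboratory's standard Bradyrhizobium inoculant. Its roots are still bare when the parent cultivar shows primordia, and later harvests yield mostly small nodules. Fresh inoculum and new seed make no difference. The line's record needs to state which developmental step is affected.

Such counts arise from plant and bacterium together. A suboptimal strain may keep the parent on schedule yet delay a weakened line, concealing later defects.

Rank several strains by the parent's shoot dry weight on low nitrogen. Run the best alternative beside your standard inoculant, equally dense, on both genotypes. Tally primordia, white nodules and pink nodules over time against each strain's parental control. Record shared defects as the line's and shifting ones as strain-dependent. Until then, write "delayed with this strain." Support comes from a single Medicago mutant, and soybean may differ.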